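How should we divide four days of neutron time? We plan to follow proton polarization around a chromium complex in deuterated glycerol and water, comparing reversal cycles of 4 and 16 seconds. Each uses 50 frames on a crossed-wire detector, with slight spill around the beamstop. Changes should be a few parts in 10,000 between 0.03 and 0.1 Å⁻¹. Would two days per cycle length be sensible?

That allocation assumes that counting is all that limits you. But you are seeking a minute periodic change with equipment that operates on the very same period. Whatever the equipment repeats on that schedule will never average away, and subtracting the cycle mean leaves it intact.

Your detector may contribute such a term, most strongly at low Q because of the spill. It can be large enough to cancel a signal like yours, although its sign must be measured locally. Nor can you assume that it is equal at both cycle lengths, so you might read a change in the detector as polarization spreading farther from the complex.

Budget for four measurements. Crossed-wire pixels can have a frame-locked modulation of order 7 × 10⁻⁴, with the phase stepping from row to row, probably a readout effect. It makes spilled beam look like varying transmission and extends along the wires that the spill hits. Reduce the spill first, and don't use it to normalize frames. Then give roughly a day to the sample and a day to matched solvent at each cycle length, adjusting for comparable statistics. Within each pair, keep microwaves, trigger, frames, geometry and beamstop identical. Take each run's cycle mean off its frames, on a common scale, and subtract solvent from sample before comparing the two periods.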